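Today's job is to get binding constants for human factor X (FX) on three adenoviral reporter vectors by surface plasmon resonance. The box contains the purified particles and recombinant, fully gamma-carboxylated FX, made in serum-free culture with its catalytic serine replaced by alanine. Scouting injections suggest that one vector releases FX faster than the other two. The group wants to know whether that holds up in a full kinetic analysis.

My first question is whether this FX could contain active factor Xa. Plasma-derived stocks can, and because the protease interferes with only certain adenovirus types, it can create an apparent difference between vectors. With such a stock I would add 125 µM GGACK for 30 minutes on ice and then dialyze.

But this protein has no catalytic serine, and no plasma or serum went into making it. Even a molecule cleaved at its activation site would be inactive. There is nothing to inhibit, so I'll run ordinary kinetics.

1. I'll dialyze the protein and each vector separately at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, so that their buffers match.
2. I'll read the FX at 280 nm, taking an absorbance of 1.16 over 1 cm as about 1 mg/mL, or 17 µM.
3. My running buffer will be fresh dialysis buffer plus 0.1% bovine serum albumin and 0.05% polysorbate 20.
4. From the scouting data, I'll choose at least four concentrations bracketing each KD and duplicate one. I may need to go below 1 nM.
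5. I'll immobilize the lowest workable amount of particles, within roughly 300–5,000 response units, and inject at 50 µL/min. Tight binders get one extended dissociation.
6. Between cycles I'll regenerate for two minutes in running buffer with 3 mM EDTA replacing calcium and magnesium, then re-equilibrate for one minute.
7. After subtracting reference and blank responses, I'll fit globally to a 1:1 model and calculate KD = koff/kon. I won't quote constants from curves that don't fit.

If the traces look odd, I'll examine aggregation and mass transport. If the faster release holds up, I'll report it as a difference between vectors for this recombinant FX. Assigning it to hexon would take hexon-specific controls.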